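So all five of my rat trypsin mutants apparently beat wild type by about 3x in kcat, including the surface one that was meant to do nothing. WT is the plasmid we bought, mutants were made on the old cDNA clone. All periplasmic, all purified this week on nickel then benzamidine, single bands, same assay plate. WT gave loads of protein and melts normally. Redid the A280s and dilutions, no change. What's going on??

Your wild type is probably the odd one out. The mutants share a parent that it doesn't, and bought genes are often codon-optimised. In order of likelihood:

1. Less of the WT is fully active. Codon usage and expression temperature can shift a periplasmic protease's apparent kcat severalfold, probably through misfolding. A280 counts impaired protein too, and high yield, normal melting and benzamidine binding don't exclude it. Incomplete processing or autolysis could also contribute. Titrate all six with the burst substrate MUGB (or NPGB if you have plenty of protein) and recalculate kcat per active site. If the gap closes, that's your answer.

2. The constructs differ by isoform, a stray substitution, or the tag or N-terminal junction. Sequence both parents and the surface mutant, and compare codons as well as the entire translated reading frames.

3. If you eluted with benzamidine, more may remain in the WT. This raises apparent Km and can resemble low kcat if substrate isn't saturating. Dialyse into cold 1 mM HCl and repeat the full curve.

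Send the sequencing today and titrate while you wait. Whatever they show, make WT from the old clone, reverting a mutant if necessary, and prep it alongside the surface mutant with the same host, induction and temperature. Scale up if yield is poor. I expect those two to match, which would mean that none of your mutations has changed kcat much.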